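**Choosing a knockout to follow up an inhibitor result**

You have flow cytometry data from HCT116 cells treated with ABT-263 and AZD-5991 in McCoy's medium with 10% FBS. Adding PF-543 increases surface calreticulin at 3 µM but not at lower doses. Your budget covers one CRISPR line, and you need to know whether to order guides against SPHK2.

**Possible cause:** Serum delivers sphingosine-1-phosphate (S1P), which may conceal the effect of blocking SphK1. Your dose requirement therefore cannot select the gene.

**Remedy:** Before ordering, rinse cells and retitrate PF-543 in 5% delipidated versus 5% ordinary FBS, using submaximal mimetic doses. Divide each combination signal by that medium's mimetics-only signal. If 100 nM enhances after delipidation, target SPHK1 and test the knockout in delipidated serum too. Consider SPHK2 if micromolar doses remain necessary despite confirmed SphK1 inhibition.

**Check:** Evidence for masking is thin, so see whether adding albumin-bound S1P cancels the nanomolar effect.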